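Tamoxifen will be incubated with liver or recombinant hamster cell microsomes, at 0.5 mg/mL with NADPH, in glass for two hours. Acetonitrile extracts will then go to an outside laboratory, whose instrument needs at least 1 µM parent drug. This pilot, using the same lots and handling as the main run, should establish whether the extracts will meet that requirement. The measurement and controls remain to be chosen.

This resembles a risky comparison, because several processes lower one reading in unlike materials. That misleads when the whole fall is assigned to one process. Non-metabolic tamoxifen loss can differ greatly between preparations, so a borrowed no-NADPH control can manufacture turnover.

Such loss may well occur here. But you are asking only how much drug reaches the extract, and a molecule is equally absent whichever way it went. Separating the routes couldn't change the answer, so an ordinary parent assay will do, with no background subtraction.

1. Incubate each preparation with NADPH in triplicate for two hours.
2. Extract exactly as you will for shipment.
3. Measure parent against calibration standards.
4. Report the extract concentrations, and proceed if they clear 1 µM by more than the replicate scatter.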